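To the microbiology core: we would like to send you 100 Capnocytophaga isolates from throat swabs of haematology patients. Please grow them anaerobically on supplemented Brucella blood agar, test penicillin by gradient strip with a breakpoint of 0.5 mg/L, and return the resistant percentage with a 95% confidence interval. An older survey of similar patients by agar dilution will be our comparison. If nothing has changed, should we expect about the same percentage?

Your two figures would come from different methods, and any offset between methods gets read as a difference between populations. An interval won't protect you, because it describes sampling variation and leaves out errors that push the readings the same way.

In your case, expect the new percentage to be lower even if resistance is unchanged. You could end up announcing a decline that never occurred.

The direction is known from experience, and its cause is not. Penicillin strips tend to read below agar dilution in Capnocytophaga and fastidious anaerobes, even on the medium you specify, and may miss half or more of your resistant isolates. The size is too poorly established for you to correct the figure by multiplying it.

We suggest adding agar dilution to the order, above all for the isolates that the strips call susceptible, since that is where missed resistance would lie. We would spot about 100,000 colony-forming units on doubling dilutions in Brucella agar with 5% sheep blood, hemin and vitamin K, alongside reference strains, and read them after 48 hours anaerobically. Compare that rate with the older survey, applying one breakpoint to both.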